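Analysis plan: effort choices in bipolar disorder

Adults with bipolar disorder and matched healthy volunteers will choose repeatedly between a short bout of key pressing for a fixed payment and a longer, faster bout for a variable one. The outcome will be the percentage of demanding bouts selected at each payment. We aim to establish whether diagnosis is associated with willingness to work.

We will first tally, per group, participants who never select the easy bout. On grip tasks, an excess of such people can make depressed groups appear more willing at low reward. That finding varies across laboratories and may not extend to key pressing, so we will test it here.

Every group contrast will be estimated with and without them. A high-payment deficit appearing only on removal will be considered tentative, since removing top scorers itself lowers a mean. We will present both analyses unless these participants are few, evenly distributed and leave the estimates essentially unchanged.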